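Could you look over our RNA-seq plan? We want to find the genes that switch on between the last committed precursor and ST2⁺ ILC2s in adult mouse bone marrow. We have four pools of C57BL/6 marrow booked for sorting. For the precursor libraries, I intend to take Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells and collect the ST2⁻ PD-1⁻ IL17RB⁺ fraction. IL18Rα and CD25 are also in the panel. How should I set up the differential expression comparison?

Change the sort first, because your libraries would represent only an unusual minority of late precursors. α4β7 falls as IL17RB appears, so record it without gating on it. Collect Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. IL18Rα belongs in that definition because it persists through commitment and is lost only after ST2 appears. Sort ST2⁺ ILC2s from the same pools, then compare stages with pool as a blocking factor. Evidence for this stage order is limited, so backgate a pilot sample to see what requiring α4β7 would remove.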